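At pH 7.5, a newly found RNA-making enzyme may yield only a trickle, although it works well at 6.5. Screening in the buffer developed for the standard T7 enzyme can therefore discard a useful candidate.

The error can also flatter. A drug held in an acid-resistant polymer releases well in standard test fluid but poorly in slightly more acidic fluid, probably because it crystallises while trapped. Absorption after a meal is overpredicted. Both judgements rest on one point of a curve.

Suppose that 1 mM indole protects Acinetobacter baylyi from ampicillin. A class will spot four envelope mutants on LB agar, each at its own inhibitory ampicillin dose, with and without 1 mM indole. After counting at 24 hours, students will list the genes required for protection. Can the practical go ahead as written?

Unlike candidates again share an inherited setting, which favours those it happens to suit.

| Case | Candidate | Inherited setting | Risk |
|---|---|---|---|
| Enzymes | New enzyme | T7 buffer | Activity missed |
| Drug | Formulation | Standard pH | Absorption overrated |
| Practical | Mutant | 1 mM indole | Gene wrongly listed |

Revise it first. Pseudomonas mutants can be protected at lower or higher indole doses than their parent, and these might be too. Keep the individual ampicillin doses and antibiotic-free controls, but use 0, 0.1, 0.25, 0.5 and 1 mM indole, each enclosed separately. Add 0.05 and, if tolerated, 2 mM for nonresponders. List a gene only if its mutant stays unprotected throughout and complementation restores protection.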